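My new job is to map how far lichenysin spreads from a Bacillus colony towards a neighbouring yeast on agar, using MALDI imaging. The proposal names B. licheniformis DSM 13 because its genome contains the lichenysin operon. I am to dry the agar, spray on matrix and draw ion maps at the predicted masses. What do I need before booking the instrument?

Above all, I need evidence that my colony makes the molecule. DSM 13 shows no lichenysin in ordinary MALDI-TOF spectra, and its operon may be inactive. I cannot assume imaging will do better. An empty map would tempt me to keep adjusting the sprayer, and an unrelated ion near the predicted mass could acquire the wrong name.

I will borrow a chemically verified lichenysin producer and grow both strains in tryptic soy medium at 30°C. At 24 and 72 hours, I will measure pellet extracts and supernatants from the same flasks, expecting the producer's lichenysin in both, and fragment the candidate ions. Since the maps will come from agar, I also want both strains on the imaging plates, prepared identically.

Should only the producer give the signal, I will log DSM 13 as having no detectable lichenysin under those conditions and check its species by protein fingerprinting. I am rewriting the yeast experiment around the verified producer, with DSM 13 as a comparison.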